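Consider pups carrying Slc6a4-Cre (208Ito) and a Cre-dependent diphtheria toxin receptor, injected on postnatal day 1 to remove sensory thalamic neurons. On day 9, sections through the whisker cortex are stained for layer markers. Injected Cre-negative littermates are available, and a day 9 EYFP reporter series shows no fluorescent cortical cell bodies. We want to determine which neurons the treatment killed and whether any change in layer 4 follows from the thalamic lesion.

Start with what produces each observation. Direct killing requires enough receptor while toxin is present. A reporter signal requires enough fluorescent protein on the day of imaging. Both follow permanent recombination, but they involve different proteins, thresholds and dates. Since little receptor suffices and fluorescence can fade, darkness on day 9 does not imply safety on day 1.

The main requirement follows: map the reporter on day 1, including the cortex, and regard faint cells as candidates. This driver weakly labels layer 6 at birth and, for unknown reasons, loses that label within a week. Layer 6 therefore joins the thalamus and raphe as a possible target. With dosing at birth, expect roughly half its Tbr1-positive neurons to go.

Next, dead cells are cleared, so a death stain records only a short interval. A peak five or six days after dosing could be invisible by day 9. Hence stain for dying cells and accumulating microglia every day. These expectations rest on sparse evidence from dosing at birth and need remeasuring for day 1.

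Survivor counts, in contrast, reflect accumulated loss and reveal whether labeled candidates actually disappeared. Count every layer in strips of fixed width and compute:

Survival (%) = 100 × ablated count / count in injected Cre-negative littermates.

Specificity controls must lie outside the candidate set, so use layers 2/3 and 5 if they are unlabeled on day 1.

Finally, two lesions in one animal give two explanations for a layer 4 deficit. Separate them by electroporating the receptor at embryonic day 11.5 into the thalamus in one group and the cortex, to target layer 6, in another. Dose both on day 1. Attribute the deficit to the thalamus if the first group reproduces it and the second does not. Layer 6 loss itself is probably direct, though lost thalamic connections may contribute.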